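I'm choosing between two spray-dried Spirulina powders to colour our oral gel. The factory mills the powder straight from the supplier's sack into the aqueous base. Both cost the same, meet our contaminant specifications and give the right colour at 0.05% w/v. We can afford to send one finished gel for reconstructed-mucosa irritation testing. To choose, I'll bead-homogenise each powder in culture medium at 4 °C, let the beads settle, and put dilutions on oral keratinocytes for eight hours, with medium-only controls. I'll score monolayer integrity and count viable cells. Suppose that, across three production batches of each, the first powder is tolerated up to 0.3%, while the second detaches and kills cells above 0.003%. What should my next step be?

The intended concentration is 0.05%. The first powder is tolerated at six times that level, while the second starts damaging cells at roughly one seventeenth of it. That hundredfold separation holds across three production batches each, so one bad sack or ordinary counting noise is an unlikely explanation.

What matters most is whether my preparation creates a hazard that the product would never contain. Bead homogenisation releases intracellular material, and working cold preserves enzymes that could detach cells. That could mislead if manufacturing heated the powder or purified its pigment. Here, though, the factory mills whole powder straight into an aqueous base, so the same constituents should reach the gel. Milling may release them less completely, but that gives me no reason to favour the second powder.

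Bead debris and handling are shared by both preparations and are unlikely to explain the gap. Osmotic or pH effects are implausible at just 0.003% in buffered medium. Spirulina pigments can distort colorimetric viability assays, but I am counting cells and inspecting monolayers. Meeting contaminant specifications doesn't contradict the result either, since those cover only the substances listed.

A submerged monolayer exposed for eight hours is probably more vulnerable than stratified mucosa, so I have not shown that the second powder would irritate a mouth. I don't need to show that, or identify the responsible component, to choose between powders of equal cost and colouring performance. What remains unknown is how the better candidate behaves in the complete formulation, which is what the tissue test addresses.

My next step is to make the gel with the first powder at 0.05% and send it for reconstructed-mucosa irritation testing, taking care that the sample comes from the normal factory milling process. I am confident that this is the better use of the single test, and I expect a pass, although the monolayer result cannot guarantee one.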